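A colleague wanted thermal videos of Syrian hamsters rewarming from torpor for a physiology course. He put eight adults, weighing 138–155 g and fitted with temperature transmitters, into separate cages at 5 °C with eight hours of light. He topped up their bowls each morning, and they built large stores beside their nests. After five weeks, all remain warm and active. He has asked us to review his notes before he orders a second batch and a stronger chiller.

The chiller is unlikely to be at fault. With food this plentiful, a wait of about three months is normal. Stocking the cages seems sensible for an animal that eats between bouts, but shortage is one of its strongest cues to hibernate. His animals are also heavy, and above 140 g hibernation is often poor.

For the next attempt, he should first have food restriction in the cold written into his approval, with weight-loss and bout-length thresholds for warming and refeeding. Hamsters that cannot arouse can die.

He should retain the single cages, temperature and lighting, and allow 21 days of acclimation with normal meals and uninterrupted water. The target at the end is 115–135 g, which lighter stock and an individually adjusted 8–10 g daily allowance will help him meet. He should then empty the food stores while leaving the nests intact. The ration becomes 10 g for one day, 5 g for one day, and 3 g a day from then on. Filming can be pencilled in from about a month after the animals enter the cold.

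Having lost time, he may be tempted to ration after just a week. That can produce torpor, but he should expect only about half the animals to continue cycling, probably because heat-producing brown fat needs longer to build up.

The transmitters should report at least every 90 minutes. He should list which animals enter torpor and, separately, which repeatedly rewarm by themselves. Every torpid hamster needs a daily five-minute breathing check, with immediate veterinary help if breathing cannot be seen.

Finally, this timetable comes from a single laboratory, and whether its amounts refer to chow or sunflower seeds is unclear. Kernels carry roughly half again as much energy. He should try one food in a few animals and review their weight loss, days to torpor and successful arousals before committing the rest.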